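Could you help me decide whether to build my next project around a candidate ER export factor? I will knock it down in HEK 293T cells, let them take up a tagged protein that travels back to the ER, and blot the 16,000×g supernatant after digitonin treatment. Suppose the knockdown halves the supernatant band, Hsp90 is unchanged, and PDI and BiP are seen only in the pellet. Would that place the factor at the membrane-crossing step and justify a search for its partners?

A 16,000×g digitonin supernatant can hold both free protein and protein enclosed in small membranes, even with PDI and BiP absent. Your weaker band could therefore mean less membrane crossing or less cargo in those membranes. With endocytosed cholera toxin in this cell line, carryover ranges from an apparently minor share to the whole signal, depending on the form scored. Your protein's share needs measuring.

1. Prepare control and knockdown supernatants, and save an aliquot of each. Both need checking because the knockdown might alter trafficking.
2. Spin the rest at 100,000×g for 30 minutes at 4°C, keeping both fractions.
3. Blot equal cell equivalents for your protein, Hsp90, PDI, BiP and ERGIC-53, which can expose membranes that the ER markers miss. The cleared supernatant should keep Hsp90 and lack the other three markers.
4. Compare the cleared signals, each relative to total uptake.

If the difference vanishes, do not assign the factor to membrane crossing. If it persists, the factor affects the free pool, perhaps indirectly, and you can go ahead with the partner search.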